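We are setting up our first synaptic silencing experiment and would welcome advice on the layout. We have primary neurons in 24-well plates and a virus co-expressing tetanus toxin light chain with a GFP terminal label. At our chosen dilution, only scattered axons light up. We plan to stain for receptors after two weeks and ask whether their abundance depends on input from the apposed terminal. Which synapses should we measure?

In cultures like these, more terminals can be silenced than are visibly green, because cleaving VAMP2 takes far less expression than detecting GFP. Dark neighbors therefore cannot be assumed active at any threshold, and using them can conceal a real change.

Build each plate around two treatments applied on the same day: your virus and a matching one with only the label, at comparable sparseness. Measure receptors exclusively at green terminals in both, choosing dendrites from cells without GFP. Calculate one average per coverslip and test the treatment effect, blocking by preparation.

Reserve some wells for evoked FM uptake, to verify silencing, and others for bassoon and intact-VAMP2 staining. The extent of the problem is thinly documented, so estimate it yourselves, picking terminals blind to VAMP2. Subtract the toxin-free rate of VAMP2 absence from the rates for dark and green terminals in toxin wells, then divide the first result by the second. Only if that fraction is small should you add unverified neighbors as controls.

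Finally, record overall activity under both treatments, since differences between wells may reflect network changes as well as local ones.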